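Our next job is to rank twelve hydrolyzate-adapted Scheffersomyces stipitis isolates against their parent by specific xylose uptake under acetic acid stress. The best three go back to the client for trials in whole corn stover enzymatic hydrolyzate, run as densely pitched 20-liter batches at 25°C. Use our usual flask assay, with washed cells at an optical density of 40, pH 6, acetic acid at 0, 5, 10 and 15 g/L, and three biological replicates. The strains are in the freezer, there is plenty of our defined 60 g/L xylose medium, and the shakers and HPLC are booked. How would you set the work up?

At an optical density of 40, my flasks will be short of oxygen, so aeration will influence uptake. Identical fills and shaking should keep that fair, and the client pitches densely too. Neutralizing the acetic acid adds salt and buffering, and at pH 6 only about five percent remains undissociated, but every strain faces the same conditions across a wide dose range. Neither issue makes me want to alter the assay.

The xylose medium bothers me more. Besides supplying the sugar I measure, it induces the enzymes that consume it, and nothing in it represses them. Whole corn stover enzymatic hydrolyzate normally contains more glucose than xylose. The client's cells will use that glucose first, then have to establish xylose metabolism with acetate present and ethanol already accumulated. That transition is where S. stipitis is liable to stall, and a dense pitch will not necessarily rescue it.

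With xylose alone, I could get a beautifully reproducible ranking that never tests this step. I cannot be sure the order would change, but isolates adapted to hydrolyzate could well differ most in how they make the switch. Growing the inoculum on glucose would test part of it, although washing would remove the ethanol. Putting glucose in the assay reproduces the sequence without adding to the 156 flasks.

I will therefore supplement our xylose medium with glucose at the client's concentration and run all thirteen strains at 25°C, keeping the usual density, pH and four acid levels, with each biological replicate as a complete block. I will extend HPLC sampling through glucose exhaustion and well into xylose consumption, calculating uptake per unit biomass over a fixed window from glucose depletion so that any lag counts against the strain. The three that most consistently beat the parent near the client's acetate level will go back.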